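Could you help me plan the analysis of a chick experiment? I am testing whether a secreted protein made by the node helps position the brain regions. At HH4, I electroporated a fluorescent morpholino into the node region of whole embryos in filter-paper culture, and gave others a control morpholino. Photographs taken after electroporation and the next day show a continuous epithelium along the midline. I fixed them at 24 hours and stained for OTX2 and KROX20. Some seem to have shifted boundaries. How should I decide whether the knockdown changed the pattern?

You can use the usual comparison of marker positions between knockdown and control embryos.

There is a mechanical trap in related experiments where the node and streak are cut out. If the resulting slot stays open and the explant can spread, the two neural halves collide and protrude backwards, often placing OTX2 behind KROX20. The remedy there is to push the edges together and burn a close barrier around the tissue. Your embryos are whole and their midlines stayed continuous, so there is no slot to close. Keep your present culture method and proceed as follows.

1. Set inclusion criteria before examining the stains further. Require fluorescence in the targeted region and no obvious electrode damage, and report exclusions from both groups.
2. Code the images, then orient each embryo by its head, notochord and somites.
3. Record whether each marker is present and which lies in front. Count somites too, because a delayed embryo may have weak or incomplete KROX20 stripes.
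4. Measure OTX2 domain length, the distance from its posterior edge to the first KROX20 stripe, and total head length. Examine absolute and relative lengths so that you can distinguish a smaller head from a shifted boundary.
5. Compare the groups with each embryo counted once, allowing for experimental day. Report differences with confidence intervals, and check whether they persist among embryos with similar somite counts.
6. Confirm that the protein is reduced. Then test specificity with a second, non-overlapping morpholino and, ideally, rescue with a construct that the morpholino cannot bind.

A reproducible shift that passes these checks supports a role for the protein in positioning brain regions, although it does not establish that it acts directly on neural cells. If you find no shift, remember that knockdown may be incomplete and that protein made before electroporation may persist.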